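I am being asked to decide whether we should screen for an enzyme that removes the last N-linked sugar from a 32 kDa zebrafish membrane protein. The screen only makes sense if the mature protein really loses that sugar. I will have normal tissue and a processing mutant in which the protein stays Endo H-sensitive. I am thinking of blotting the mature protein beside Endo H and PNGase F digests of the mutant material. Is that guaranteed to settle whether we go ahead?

The reference bands come from two different cuts. Endo H leaves one GlcNAc on the asparagine, while PNGase F takes off the whole glycan and converts that asparagine to aspartate. The first product can run slightly higher. The sugar is the likely reason, but the new charge could account for some or all of the difference.

So no, there is no guarantee. The little evidence there is comes from Drosophila Rh1, and being similar in size doesn't mean our fish protein will behave similarly. I still want both references. With only the PNGase F lane, I could mistake an unresolved one-sugar form for bare protein and launch a search for a step that never happens.

I'll begin by denaturing the mutant extract and splitting it. One portion stays untreated, and the others are digested to completion with one enzyme each. Nonionic detergent goes in before PNGase F, since SDS inhibits it. Then I'll match the final buffers, stop the reactions and combine a little of each digest. The untreated sample, both digests and the mixture go in neighboring lanes, in duplicate.

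The mixed lane decides what the rest is worth. If it shows one band, co-migration can't establish complete removal, and I'll need better separation or mass spectrometry.

If it reproducibly shows two, I'll run the mature protein beside both references, untreated and after each enzyme. Matching the PNGase F product without shifting in either digest would fit an absence of N-glycan, though it wouldn't be chemical proof. Matching the upper band wouldn't prove that a sugar remains, since charge might be what separates my references. To untangle that, I'd add asparagine-to-glutamine and asparagine-to-aspartate versions of the site.

A screen is a large commitment, so I'll recommend it only once mass spectrometry confirms that the last sugar is gone.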